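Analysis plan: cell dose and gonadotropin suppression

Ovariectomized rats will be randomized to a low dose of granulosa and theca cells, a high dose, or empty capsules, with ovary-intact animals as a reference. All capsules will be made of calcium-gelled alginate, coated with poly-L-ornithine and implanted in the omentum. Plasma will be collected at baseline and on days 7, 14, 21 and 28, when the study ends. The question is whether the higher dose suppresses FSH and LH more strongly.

The last sample falls on day 28, which settles the choice of gel. Estradiol from some coated calcium alginate capsules in the omentum declines from approximately day 40–60, without any accompanying rebound in FSH or LH. That outcome is not uniform across laboratories, so a longer study would need its own estradiol series through day 90, with a strontium-gelled comparison if estradiol alone declined. This experiment closes before the onset and needs no such arm.

Log-transformed FSH and LH will each be analyzed in the randomized groups with a mixed model. It will contain group, day, their interaction and the baseline value, with a random intercept for each rat. The primary contrast will be high against low dose on day 28, reported as a ratio of geometric means with a 95% confidence interval. Each dose will also be compared with empty capsules.

Estradiol and progesterone will be plotted weekly beside the intact reference to verify secretion. Conclusions will cover four weeks, and all capsules will be gelled with calcium as planned.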